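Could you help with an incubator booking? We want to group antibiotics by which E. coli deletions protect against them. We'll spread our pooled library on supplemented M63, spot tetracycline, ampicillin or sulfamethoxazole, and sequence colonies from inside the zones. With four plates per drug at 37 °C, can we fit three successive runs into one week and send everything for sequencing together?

That timetable gives unlike treatments the same short window. Whenever responses develop at different speeds, a window fitted to the quick ones makes the rest look feeble or absent. Immunologists encounter this with stimulated horse blood, whose burst of light peaks much later than reported for several other mammals, for unknown reasons. A borrowed recording period stops while the signal is still climbing.

Your latecomers will be on the sulfamethoxazole plates. Resistant cells there remain partly inhibited, so two-day runs would miss protective deletions, and your grouping would partly reflect how quickly colonies appear.

Sulfonamides need about a week, even though 48 hours is enough for the other classes. Start the three independent sulfamethoxazole runs early and let them overlap, booking seven days for each, with parent-only plates alongside. Photograph at 48 hours, but enter any empty zone as inconclusive. Pick the other drugs' colonies at two days, and hold the sequencing shipment until the last sulfamethoxazole plates reach day seven.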